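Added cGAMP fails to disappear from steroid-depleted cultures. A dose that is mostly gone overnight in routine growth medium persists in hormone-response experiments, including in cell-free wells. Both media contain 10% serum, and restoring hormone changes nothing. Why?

The stripped serum probably lacks ENPP1 activity. Ordinary serum contains a soluble form of this cGAMP hydrolase, so it degrades cGAMP without cells. Charcoal-stripped serum can lack that activity despite retaining most of its protein, so most added cGAMP survives overnight unless the cells supply active ENPP1. Restoring hormone doesn't restore the enzyme.

Why the activity is missing is uncertain. Compare cell-free samples at 0, 4 and 24 hours at 37°C:

- Processing, including heating, or a different serum lot may have left less active enzyme. Adding ordinary serum or recombinant ENPP1 should restore decay.
- Stripping may have depleted the zinc ENPP1 needs. Try adding 10 to 20 µM zinc chloride.
- An ENPP1 inhibitor should preserve cGAMP in routine medium, confirming the enzyme's role.

Your hormone cultures receive more cGAMP exposure, so retitrate in that medium or use a hydrolysis-resistant analog. Stripped sera may differ, so stay with one lot and check any replacement in cell-free wells.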